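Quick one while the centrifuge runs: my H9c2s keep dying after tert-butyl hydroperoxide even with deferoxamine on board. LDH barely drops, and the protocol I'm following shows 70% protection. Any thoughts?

My first bet is that the tert-butyl hydroperoxide hit is too strong for your cells. Its dose response is steep, and at the top end, thiol oxidation and mitochondrial damage can kill despite chelation. The effective dose also rises with fewer cells or less serum, so the protocol's concentration may not transfer. Aim for 40 to 60% death at a consistent 70 to 80% confluence.

Next is deferoxamine loading. It enters slowly, largely by endocytosis, so adding it with the oxidant or just beforehand often does little. Preload at 100 µM for about four hours and keep it present during the challenge. Make it fresh in water, since stored solutions deteriorate.

The third possibility is that the LDH assay is hiding a rescue, so look at the cells. If the deferoxamine wells are flat and attached while the oxidant-only wells are wrecked, suspect the readout. Serum contains LDH, so use 1% or less during the challenge, subtract matching cell-free blanks, and give each pretreatment its own fully lysed maximum. Propidium iodide makes an easy cross-check.

One plate should separate these. Run 0, 25, 50, 100, 200 and 400 µM freshly diluted oxidant against no inhibitor, deferoxamine added simultaneously, deferoxamine preloaded, and 1 to 2 µM ferrostatin-1. Read at about four hours and at your usual endpoint. Rescue only at lower doses or the earlier time means you were overwhelming it, while rescue only after preloading means timing. If ferrostatin works and deferoxamine never does, try 100 to 200 µM deferiprone, which gets in faster.

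If nothing protects, test the inhibitors against RSL3 at around 0.1 to 1 µM. Rescue there means the reagents are fine and your peroxide death is probably taking another route. At that point I'd thaw an early-passage vial, because H9c2s drift in oxidant sensitivity with passage and overgrowth.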